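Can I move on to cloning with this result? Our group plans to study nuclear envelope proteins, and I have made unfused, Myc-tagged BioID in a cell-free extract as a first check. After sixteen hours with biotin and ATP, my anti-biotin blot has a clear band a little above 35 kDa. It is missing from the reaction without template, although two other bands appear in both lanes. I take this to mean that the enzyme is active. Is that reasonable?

A ligase gives a biotin band at its own size through self-labelling only if it is catalytically active and has accessible lysines. An active enzyme can therefore give a blank lane. This happens with unfused AirID, for reasons that remain unresolved, and that enzyme has to be tested on an acceptor-tagged substrate or a known partner. You made BioID, which does label itself, so your reading is right and the ordinary check applies.

You can finish the job as follows.

1. Probe the same samples with anti-Myc. The tag band should coincide with the new biotin band.
2. Confirm that the no-template lane received a similar amount of extract. The two shared bands are most likely endogenous biotinylated proteins, and you should note their positions for later experiments.
3. If the positions and loading agree, record the enzyme as active and start cloning. You do not need a separate acceptor substrate to reach that conclusion.
4. Once you have a bait fusion, try it on a known partner. Mix the proteins for one hour at 26 °C, add 500 nM biotin and incubate with ATP present. Sixteen hours is a sensible starting time for BioID. Look for signal at the partner's size.
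5. Include unfused BioID, a non-interacting protein and another no-template reaction. Add a binding mutant or inhibitor if one is available. Settle on a time that labels the partner clearly while leaving the controls near background.

The last two steps answer a further question, which is whether your particular fusion labels its neighbours specifically. If it labels itself but leaves the partner blank, check that the two proteins bind, try the enzyme at the other end of the bait, and consider whether the partner has lysines within reach. For today's question of whether your BioID is active, the self-labelling band is appropriate evidence.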